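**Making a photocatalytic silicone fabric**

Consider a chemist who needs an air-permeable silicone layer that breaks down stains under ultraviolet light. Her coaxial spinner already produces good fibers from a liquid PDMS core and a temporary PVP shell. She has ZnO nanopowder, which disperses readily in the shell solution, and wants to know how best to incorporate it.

She should add the powder last. Spinning ZnO around uncured silicone can give flawless-looking fibers that merge into a practically airtight sheet on washing, although only about 1 wt% remains.

To keep the pores open, spin without particles, cure on mesh for 24 hours at 100 °C, and remove the shell with three ethanol washes. Next, immerse the fabric in ZnO in isopropanol (0.1–0.35 mg/mL), providing 4–14% of its weight. Apply 365 nm light at 5 mW/cm² for two hours. Rinse, dry and verify airflow before assessing stain removal.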